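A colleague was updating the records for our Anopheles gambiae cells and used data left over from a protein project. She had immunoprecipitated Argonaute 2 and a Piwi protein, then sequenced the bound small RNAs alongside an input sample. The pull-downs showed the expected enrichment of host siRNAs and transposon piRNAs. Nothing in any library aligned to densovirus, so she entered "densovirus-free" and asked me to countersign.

I would sign only "undetermined; no viral small RNAs detected." A pull-down recovers what the cell has loaded into its silencing proteins, and a densovirus can persist while supplying them with essentially nothing. Even the input can lack viral fragments. Her host enrichment shows only that the immunoprecipitation worked.

To settle the entry, she needs to test this very stock directly. She should extract total RNA, make random-primed cDNA, and amplify two viral regions plus a ribosomal protein gene, alongside positive and no-template controls. Because densoviral DNA can carry over, she should compare untreated, DNase-treated and RNase-treated aliquots, with and without reverse transcriptase. A product that survives DNase and needs the enzyme indicates transcripts, whereas one that survives RNase indicates DNA. Both viral regions should agree, and a suspected integrated fragment calls for primers elsewhere in the viral genome.

A confirmed positive makes the entry "infected," whatever the pull-downs show. A controlled negative makes it "virus not detected." The sequencing result belongs on a separate line.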